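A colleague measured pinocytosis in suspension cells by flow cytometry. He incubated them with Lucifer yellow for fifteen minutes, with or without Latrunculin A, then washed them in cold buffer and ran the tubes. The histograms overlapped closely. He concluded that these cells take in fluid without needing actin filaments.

Comparing histograms after one long incubation is standard, but it measures only the dye that stayed. Cells can discharge much of their fluid within minutes, and Latrunculin A can suppress discharge as well as entry, concealing even a halving of uptake. Counting more cells cannot separate these effects. He should label for about one minute, stopping each tube promptly in ice-cold buffer. He should also preload untreated cells, wash, and measure dye loss over five minutes in drug or vehicle. An early deficit with slower loss would overturn his conclusion.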